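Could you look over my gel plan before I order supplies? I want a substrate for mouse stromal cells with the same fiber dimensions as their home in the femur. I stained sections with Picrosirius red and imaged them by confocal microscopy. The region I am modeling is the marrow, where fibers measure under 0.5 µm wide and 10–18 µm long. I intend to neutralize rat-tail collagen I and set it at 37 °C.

A recipe chosen hastily for "femur" would give you oversized fibers. Ordinary gels fall short when the target has long, thick bundles, as bone does. That calls for 8 kDa polyethylene glycol at 100% volume occupancy, which enlarges fibers more than chilling or heavier versions of the polymer. Your target is marrow, however, and plain collagen already forms similarly fine fibers.

Go ahead as planned. Adjust to pH 7.5, allow one hour at 37 °C, and confirm the dimensions by confocal reflectance, remembering that the thinnest widths approach the resolution limit.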